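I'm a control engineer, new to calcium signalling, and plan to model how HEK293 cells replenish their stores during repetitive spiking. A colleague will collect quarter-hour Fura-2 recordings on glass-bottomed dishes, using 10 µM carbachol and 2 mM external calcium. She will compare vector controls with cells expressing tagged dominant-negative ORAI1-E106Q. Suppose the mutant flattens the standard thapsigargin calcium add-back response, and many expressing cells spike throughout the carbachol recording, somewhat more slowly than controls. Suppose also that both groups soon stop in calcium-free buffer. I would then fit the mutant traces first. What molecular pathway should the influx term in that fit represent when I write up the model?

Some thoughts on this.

The easy reading is that the mutant removes Orai channels, so continued spiking that needs external calcium must use another pathway. Stopping in calcium-free buffer does argue against a closed system recycling its stores indefinitely, but it removes every entry route at once and so identifies none. The inference rests on whether a flat add-back means zero Orai flux.

The two assays ask very different things of the channel. Thapsigargin empties the stores and produces a large response, against which a few percent remaining can look flat, particularly while plasma membrane pumps clear the incoming calcium. During spiking, much of the released calcium is pumped back into the store, and entry need only replace the fraction lost. In your terms, the store integrates a small input, so a large cut in maximum channel capacity can appear as a modestly longer interval. There is also feedback, because lower store content recruits more STIM, the sensor that opens Orai. Controls at this carbachol dose probably use only a small part of their capacity.

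A remainder is plausible because E106Q works by mixing with native subunits and poisoning their channels. The native proteins are still made, expression varies between cells, and a visible tag does not guarantee that every channel is poisoned. Slower spiking fits that picture. TRPC channels or another route could contribute, but nothing here requires them, and arachidonate-regulated channels also contain Orai1, so they offer no clean escape from the mutant.

I would write the term as residual store-operated entry through native STIM and Orai channels, with reduced but nonzero conductance. That is the likeliest reading, though these traces cannot prove it. Fit controls and mutants together with shared store parameters, and ask your colleague to add 1 µM gadolinium to spiking mutant cells. I expect the spikes to run down, and would reconsider the assignment if they persist.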